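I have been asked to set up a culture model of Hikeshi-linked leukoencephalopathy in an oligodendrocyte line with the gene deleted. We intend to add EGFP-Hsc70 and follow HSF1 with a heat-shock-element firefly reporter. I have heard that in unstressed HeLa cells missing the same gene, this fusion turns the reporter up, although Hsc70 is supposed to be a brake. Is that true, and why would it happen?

Yes, it is true. In those HeLa knockouts, the fusion increases the signal when untargeted or tagged for export, and sharply decreases it when given a nuclear localization signal (NLS).

The failure to brake has a clear cause: Hsc70 needs nuclear access, and its carrier is gone. For the increase itself I can only list candidates. Firefly luciferase is an HSP70 client and might last longer with more chaperone around it. Alternatively, HSF1 might really transcribe more, conceivably because cochaperones get detained in the cytoplasm.

My glial cells need not behave like HeLa, so I will pilot untargeted Hsc70 against a matched vector, at equal total DNA, on both heat-shock-element and constitutive versions of the same luciferase. A selective drop in the heat-shock reporter would make ordinary overexpression acceptable. If both climb together, I will try normalizing to the constitutive one.

For the repression test itself, I will use a dose series of NLS-Hsc70, and require HSPA1A and DNAJB1 transcripts to fall along with the light.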